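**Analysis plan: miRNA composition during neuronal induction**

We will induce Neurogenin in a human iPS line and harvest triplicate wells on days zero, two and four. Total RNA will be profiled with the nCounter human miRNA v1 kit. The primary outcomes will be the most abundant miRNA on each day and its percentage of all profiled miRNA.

Because this kit can miss miR-124, which qPCR suggests dominates such neurons, counts alone could name the wrong leader. We will therefore assay biologically expected miRNAs by qPCR in the same RNA, with miR-302a and miR-96 as anchors measured on both platforms.

Missed counts will be estimated as anchor counts × 2^(anchor Cq − target Cq), averaged across anchors. Since this assumes near-doubling and comparable responses, we will calibrate the ratios against synthetic RNA. We will report recomputed shares and the range between anchors, labeling inserted values as qPCR-derived estimates.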